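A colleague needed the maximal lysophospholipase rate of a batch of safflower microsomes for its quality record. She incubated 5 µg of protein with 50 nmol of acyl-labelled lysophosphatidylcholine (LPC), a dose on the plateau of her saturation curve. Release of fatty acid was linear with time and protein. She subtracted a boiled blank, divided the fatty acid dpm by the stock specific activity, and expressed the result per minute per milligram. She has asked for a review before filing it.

Her calculation can be filed as it stands. A generous LPC dose is a concern when the question is how membranes divide their usual supply between hydrolysis and transacylation. An excess may then push the products towards free fatty acid, so the addition should match the endogenous pool. Her record, however, calls for a maximal hydrolysis rate. That requires saturating substrate, and her curve shows that she supplied it. Lowering the dose to the endogenous level would defeat the purpose.

The stock specific activity is also the right divisor. At roughly 14 nmol/mg, her membranes bring about 0.07 nmol of LPC to a tube containing 50 nmol, which dilutes the label by far less than one percent. Counting diacylglycerol would matter for estimating transacylation, but she is reporting only fatty acid release.

The blank accounts for background and chemical breakdown, while the linearity checks support an initial rate. She should enter the value with its substrate concentration, pH and temperature, and assay the next batch the same way.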